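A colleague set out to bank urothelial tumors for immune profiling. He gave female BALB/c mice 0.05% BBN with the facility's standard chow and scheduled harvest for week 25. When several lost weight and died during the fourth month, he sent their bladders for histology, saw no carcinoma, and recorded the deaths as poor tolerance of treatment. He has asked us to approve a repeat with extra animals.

Section both renal pelves and the full length of both ureters from every mouse, including those that die. Invasive carcinoma there is the likeliest explanation for his losses, and he sampled only the bladder. By weeks 17–20, expect upper tract cancer in around 85–90% of evaluable BALB/c females, but bladder cancer in less than a fifth.

The repeat should end near week 17, since deaths before week 20 are common, and specify the chow, since feed can alter tumor location. Evidence remains limited, so he should first confirm site and timing in a pilot.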